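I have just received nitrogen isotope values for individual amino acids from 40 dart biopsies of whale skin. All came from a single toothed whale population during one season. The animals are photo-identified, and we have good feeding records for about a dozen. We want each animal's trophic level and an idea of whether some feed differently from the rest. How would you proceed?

Use proline and phenylalanine: trophic position = 1 + (Pro − Phe − 3.1)/4.5. The familiar glutamic acid–phenylalanine gap grows too little per feeding step in whales, giving low answers.

Proline suits Norwegian killer whale skin, but its record varies between labs and it can misorder species. Before accepting any values, confirm that your dozen documented animals sit roughly one level above their diet-weighted prey average. Then compare only skin from this population.

Look for modest feeding differences by clustering profiles of many amino acids, labeled from your records. Threonine is unreliable for that job.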